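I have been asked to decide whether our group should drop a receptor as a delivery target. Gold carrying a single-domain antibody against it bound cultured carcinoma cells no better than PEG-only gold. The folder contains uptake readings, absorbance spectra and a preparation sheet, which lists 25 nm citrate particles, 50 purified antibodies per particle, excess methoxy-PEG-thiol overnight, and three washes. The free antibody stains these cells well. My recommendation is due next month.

Uptake tells me about a receptor only if the washed particles still carry antibody. Ours was simply adsorbed, and prolonged excess thiol can leave essentially none, probably by competing for the gold. We may have compared two PEG-only samples. Findings vary between groups, so I must check that before judging the target.

I will repeat the old preparation beside an anchored one. For that, I will react the protein with 20 equivalents of 5 kDa orthopyridyl disulfide-PEG-succinimidyl valerate overnight in HEPES-buffered saline, pH 8.6. Two hours with bare gold and the overnight backfill follow, all at 4 °C. After washing, I anticipate about 25 of the 50 copies remaining.

To verify this, I will count particles by absorbance, release protein with DTT and hot SDS, and quantify it on a fluorescently stained gel with plain and PEGylated standards. Moles of protein divided by moles of particles gives the loading.

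Only then will I repeat the cell assay against PEG-only gold. Soluble-receptor capture cannot substitute, since it can make a weak binder look good.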